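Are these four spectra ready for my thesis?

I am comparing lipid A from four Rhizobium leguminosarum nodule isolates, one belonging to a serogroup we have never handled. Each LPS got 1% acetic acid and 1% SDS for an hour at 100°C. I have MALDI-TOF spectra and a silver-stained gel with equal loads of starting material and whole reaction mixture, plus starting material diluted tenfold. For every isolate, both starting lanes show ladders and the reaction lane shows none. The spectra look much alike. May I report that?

Spectra like yours arise when acid cuts the bond between lipid A and the core sugars, freeing a molecule that the instrument readily detects. LPS that stays whole is nearly invisible. This causes trouble when one strain resists conditions that suit its relatives, since a small released fraction can still give attractive peaks. An unfamiliar serogroup is a reason to wonder about that, and a persistent ladder would call for a time course with more acid and SDS, followed by a second hydrolysis method.

Your gel has already answered the question. All four reaction mixtures lost their ladders, including the one from the new serogroup, while a tenth as much untreated LPS remained visible. That indicates roughly 90% cleavage or better in every case.

So yes, report that the profiles are similar. State the hydrolysis conditions in your methods and include the gel as a supporting figure. There is no reason to repeat the work with stronger acid or longer heating, which would release little more and could damage the lipid A.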